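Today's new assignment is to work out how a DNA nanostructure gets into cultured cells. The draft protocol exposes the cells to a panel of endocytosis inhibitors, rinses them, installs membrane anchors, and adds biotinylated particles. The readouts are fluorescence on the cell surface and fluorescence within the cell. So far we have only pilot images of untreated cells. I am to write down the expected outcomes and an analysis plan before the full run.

My expected outcome is less signal inside and also less on the surface, with the size of the surface drop left open. A build-up outside would require attachment to carry on largely as normal. I cannot assume that, because cells pretreated with these drugs can bind fewer particles even when the anchors should need no endocytic machinery. The medium also keeps supplying particles, so a loss inside need not reappear outside.

The plan must therefore ask whether treated cells take in less than control cells with equally loaded surfaces.

First, I will choose doses by testing binding and cell health across a dilution series. Every group will then get the same buffer and sequence of treatments, and a fluorescent strand complementary to the anchor will reveal any difference in loading.

Next, I will fix the cells, saturate exposed particles with one fluorescent streptavidin, permeabilise, and apply another colour. A sample left unpermeabilised should be nearly blank in that second colour.

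After subtracting background, I will divide each treated signal per cell by its own vehicle value, calling the surface ratio S and the internal ratio I. The dyes cannot be compared directly. If S and I drop alike, I cannot claim an entry block. If I drops much further, entry is probably affected too.

I will not treat I/S as an exact correction, because doubling binding need not double uptake. Instead, I will titrate particles on vehicle cells and draw internal signal against surface signal. Inhibited samples below that line are the ones worth pursuing. For those, I will try another attachment chemistry, particles without anchors, and binding at 4 °C before assigning a pathway.

This forecast rests on limited evidence with no established mechanism. Our system might accumulate particles outside after all, and an S above one would tell me so.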